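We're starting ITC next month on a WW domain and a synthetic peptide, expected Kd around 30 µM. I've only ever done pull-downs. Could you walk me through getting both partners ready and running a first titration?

I'd start with 300 µM domain in the cell and 4 mM peptide in the syringe, giving c around 10.

1. Gel filter the domain and dialyse into 20 mM phosphate, 150 mM NaCl, pH 7. Allow 350 µL per small-cell run.
2. Dissolve the peptide in that dialysate, allowing 70 µL per run. Match pH within 0.05 units, since residual TFA causes large heats.
3. Measure both concentrations by A280 (order the peptide with a tyrosine if needed), then spin and degas.
4. At 25 °C, inject a throwaway 0.4 µL, then eighteen 2 µL injections, 150 seconds apart.
5. Subtract a peptide-into-buffer control and fit one site.

If heats are tiny, try 15 °C. If protein is scarce, use 50 µM and fix stoichiometry at one.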